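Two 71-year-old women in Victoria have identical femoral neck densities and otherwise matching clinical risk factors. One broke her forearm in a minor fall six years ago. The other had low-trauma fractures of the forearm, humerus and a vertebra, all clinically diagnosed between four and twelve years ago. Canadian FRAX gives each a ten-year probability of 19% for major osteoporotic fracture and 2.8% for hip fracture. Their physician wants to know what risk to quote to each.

Both histories enter FRAX as "yes", so any excess from site or number is lost. Within a history group, actual risk equals predicted risk × R, where R is observed incidence divided by mean prediction.

For fractures over two years old, R is approximately 1.3 (major) and 1.7 (hip) after multiple fractures, 1.3 and 1.0 after one clinical vertebral fracture, and 1.0 for both after any other single fracture, including hip.

Hence the first woman's figures stand, while the second's become 24.7% and 4.8%. These remain approximate, since the ratios lack external validation.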